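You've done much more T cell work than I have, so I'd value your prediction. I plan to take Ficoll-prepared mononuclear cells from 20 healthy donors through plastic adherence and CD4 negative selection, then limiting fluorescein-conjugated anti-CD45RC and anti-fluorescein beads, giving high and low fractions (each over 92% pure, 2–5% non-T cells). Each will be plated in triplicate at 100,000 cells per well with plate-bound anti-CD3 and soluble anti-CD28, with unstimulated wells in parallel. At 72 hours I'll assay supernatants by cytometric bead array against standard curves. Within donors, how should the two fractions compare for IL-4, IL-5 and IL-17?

CD45RC expression broadly follows differentiation. Naive CD4 cells carry plenty, while many memory cells have lost it. Limiting antibody captures the brightest cells, so your high fraction will be rich in naive cells, leaving most committed Th2 and Th17 cells in the low fraction. Three days of CD3/CD28 stimulation without polarising cytokines mainly reveals those existing commitments.

Could the contaminants create a difference themselves? You'll have 2,000–5,000 non-T cells per well, but they don't respond directly to anti-CD3, and the unstimulated wells will expose spontaneous secretion. Residual monocytes can boost IL-17, but they do so mainly from memory cells that are already committed, and both fractions have been through the same depletion. T cells carried into the wrong fraction would narrow the gap. None of that plausibly explains a large difference across all three cytokines.

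So I'd expect IL-4, IL-5 and IL-17 all to be clearly higher in the CD45RC-low fraction, with little from the high fraction. Absolute amounts will vary widely between donors, but the paired direction should be consistent.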